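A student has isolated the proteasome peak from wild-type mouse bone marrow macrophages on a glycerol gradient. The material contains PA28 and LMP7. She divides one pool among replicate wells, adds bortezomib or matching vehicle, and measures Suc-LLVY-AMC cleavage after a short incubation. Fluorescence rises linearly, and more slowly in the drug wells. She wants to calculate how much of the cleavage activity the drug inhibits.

Each cleavage releases one fluorescent AMC molecule. The measured slope is therefore s = b + cΣ(nᵢkᵢ), where b is background drift, c converts product to fluorescence, nᵢ counts each kind of proteasome, and kᵢ is its cleavage rate under these conditions.

Different mixtures can produce the same sum, which matters when activity is used to infer protein loss between cell populations. PA28 removal may scarcely alter a gradient peak, and reports on LMP7 removal conflict in direction. Given those mixed findings, such comparisons require blots for both proteins and knockout checks in one's own preparation.

Here, however, every well comes from one pool. The starting nᵢ values are identical, and the question concerns cleavage itself, so the ordinary calculation is valid.

Subtracting the slope of a substrate-only blank removes b, and dividing by the corrected vehicle slope cancels c:

Percent inhibition = 100 × [1 − (s_drug − b)/(s_vehicle − b)].

She should apply this formula and report the mean with its replicate spread. No composition blots or knockout cells are needed.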